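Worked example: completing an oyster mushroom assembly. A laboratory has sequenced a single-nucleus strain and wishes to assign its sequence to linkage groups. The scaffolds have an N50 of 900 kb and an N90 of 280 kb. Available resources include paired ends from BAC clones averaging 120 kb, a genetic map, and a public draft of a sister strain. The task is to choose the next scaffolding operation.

A read pair reports on two positions one insert apart and says nothing about what lies between them. Its usefulness for ordering therefore depends on how many scaffolds fit inside the insert. If four to six fit, adjacent scaffolds may be drawn into different, overlapping chains, and the assembly becomes too long. Intermediate links, from a close relative's assembly or from fosmid ends, must then precede the BACs.

Here the N90 is more than twice the insert length. Ninety percent of the sequence is thus in pieces that no clone could skip, and direct BAC scaffolding is appropriate. The sister strain's draft is not required.

Align the ends and retain those that map uniquely. Join two scaffolds when at least two clones agree on orientation and imply a plausible distance. Estimate each gap as the mean insert length minus the portions of the insert lying within the two scaffolds. Finally, place the super-scaffolds on the linkage groups, and verify that marker order agrees and that total length is near the expected genome size.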